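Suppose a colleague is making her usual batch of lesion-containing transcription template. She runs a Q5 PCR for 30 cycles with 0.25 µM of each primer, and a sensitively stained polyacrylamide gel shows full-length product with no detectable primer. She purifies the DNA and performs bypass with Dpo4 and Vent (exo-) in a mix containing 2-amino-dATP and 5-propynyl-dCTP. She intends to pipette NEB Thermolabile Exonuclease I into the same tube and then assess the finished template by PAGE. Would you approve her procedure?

Yes, her procedure is sound. Direct addition is a concern when a Dpo4 and Vent (exo-) reaction still contains excess primers along with dNTPs. Informal bench observations show that such mixtures can produce primer dimers during digestion at 37 °C, and those preparations need a column between bypass and the nuclease.

Her gel shows that the PCR has already used up the primers to below detection. Neither polymerase has a pool of spare primers to turn into dimers, so it makes no difference which one would do it. Primer-depleted Q5 reactions, with this nucleotide mix and this exonuclease, give usable templates by direct addition. An extra column would add work and probably lose DNA.

She should go ahead after the 1 h bypass at 55 °C, adding 0.5 µl of the exonuclease per 100 µl straight to the tube. After 4 min at 37 °C, she holds it on ice until the block reaches 80 °C and inactivates for 1 min. She then finishes as usual, column-purifying into 50 µl of 10 mM Tris-HCl, pH 8.0, for her gels.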